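Whatever is collected along with a compartment gets credited to it. I met this today in reading about marine algae grown with selenite. Some clings to their surfaces through saline washes, enters the extract, and is reported as intracellular. An extract keeps no record of where its ingredients were.

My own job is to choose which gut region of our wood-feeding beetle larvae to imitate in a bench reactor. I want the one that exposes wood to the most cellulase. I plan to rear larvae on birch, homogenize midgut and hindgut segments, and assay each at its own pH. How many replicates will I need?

My segments also bring along a neighbour. The lumen corresponds to the algal interior, and wall enzymes to the clinging selenite. In at least one beetle, roughly four fifths of midgut cellulase stays with the tissue, probably out of the wood's reach, while hindgut activity is mostly luminal. More replicates could just make me surer of copying the wrong region.

So I need a pilot on contents and walls separately. Unlike the algal wash, my rinse is the sample. I'll slit each segment, including the peritrophic membrane around the midgut's food, in 100 µL of cold buffer, and rinse without scraping. I'll assay both fluid and particle extracts, then set replication from the variation in the paired luminal differences.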